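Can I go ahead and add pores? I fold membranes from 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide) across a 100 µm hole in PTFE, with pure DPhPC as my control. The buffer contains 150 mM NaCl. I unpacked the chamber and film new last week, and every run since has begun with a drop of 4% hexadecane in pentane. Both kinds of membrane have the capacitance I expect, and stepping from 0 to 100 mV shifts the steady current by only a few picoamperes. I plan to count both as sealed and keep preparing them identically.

Best answer: Yes, that reading is sound, and you can keep the shared preparation.

Treating the two alike causes trouble when the aperture has been wetted with a hexadecane/silicone oil mixture. The oil stays behind as the rim of the membrane once the pentane has gone. Pure DPhPC seals on that mixture, but your kind of hybrid is reported to leak, so the polymer can get blamed for a poor choice of oil. Silicone left on shared equipment would raise the same concern.

Your chamber and film started new, and hexadecane is the only oil they have seen. It suits both compositions, so you have no reason to replace anything or run a comparison of oils.

Apply the ordinary seal check, G = [I(V) − I(0)]/V. A few picoamperes at 100 mV corresponds to a few hundredths of a nanosiemens, comfortably under the usual guide of 0.1 nS. Your capacitance readings also show that you have thin membranes rather than oil plugs. Let each new membrane settle for five to ten minutes, note its baseline and add your pores.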